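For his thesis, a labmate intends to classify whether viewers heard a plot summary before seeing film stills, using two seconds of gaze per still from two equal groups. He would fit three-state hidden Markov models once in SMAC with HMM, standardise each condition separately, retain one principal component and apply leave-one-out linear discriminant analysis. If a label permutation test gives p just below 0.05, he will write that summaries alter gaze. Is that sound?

Models fitted to such brief gaze recordings differ with the random seed. In his pipeline, that moves average accuracy a few percentage points, enough to make or break weak significance. His permutations all reuse one set of fits, so they cannot detect it.

He should stop standardising conditions separately and derive scaling, component and classifier from training data only. Then he should refit all models under 10 seeds fixed beforehand, cross-validating each with real labels and the same 2,000 shuffles by viewer. Shuffled accuracy well over 50% calls for inspecting preprocessing, reducing features and rerunning. The thesis should show each seed's accuracy, shuffled accuracy and p value. He can proceed if verdicts agree and the spread is small against his margin.

"Is my standardising the cause?" he asks. "And would your advice change if it were?"

It leaks labels and possibly widens the swings, though its contribution hasn't been pinned down. The fitting stays random either way, so the advice stands. Run all ten, and call the effect fragile if their verdicts split.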